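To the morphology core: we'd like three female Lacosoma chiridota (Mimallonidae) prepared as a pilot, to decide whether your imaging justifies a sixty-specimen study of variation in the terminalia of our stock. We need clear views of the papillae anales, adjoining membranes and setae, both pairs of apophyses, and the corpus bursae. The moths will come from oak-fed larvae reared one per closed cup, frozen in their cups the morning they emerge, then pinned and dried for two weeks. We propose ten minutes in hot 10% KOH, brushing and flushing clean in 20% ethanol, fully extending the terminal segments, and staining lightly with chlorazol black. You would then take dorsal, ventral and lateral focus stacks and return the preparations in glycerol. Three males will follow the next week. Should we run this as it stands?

My first concern is whether these moths could give handsome images that mislead you about the next sixty. Freezing on the morning of emergence may catch the cuticle before it has fully hardened, leaving the apophyses pale. But they and the setae are already formed, ten minutes in hot KOH is a modest treatment, and chlorazol black supplies contrast to pale cuticle and membrane. Two weeks of drying is routine, and the KOH will soften the abdomen again.

Next I wonder whether what we see on the papillae will be anatomy or the result of use. Mating and egg laying could wear setae or leave adherent material, and cleaning might then remove something informative. Your females will have been isolated and frozen within hours, so there is little opportunity for that. Brushing can dislodge setae, but their sockets remain, so the damage would be recognizable in the stacks.

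The same history means that the corpus bursae will contain no spermatophore and may be folded. That would matter if you were comparing its size with that of mated, wild females. You are describing variation within your stock, however, and uniformly virgin material removes a source of noise. The abdomens will probably be full of eggs, since these moths do not feed as adults, and a thin bursa could tear as the eggs come out. Again, we would see that at the bench, and finding out how readily it happens is a proper job for three pilot specimens.

That leaves distortion from preparation. Extension changes the relative positions of the segments, but it is needed to expose the membranes, and extending every specimen fully gives a reasonably consistent pose. Glycerol avoids the flattening of a permanent slide and lets us reposition anything hidden in the three views. Three females cannot estimate variation, but you are only asking them to show whether the structures can be imaged clearly.

I am confident that this is a fair test of that, because the plausible failures would be visible in the pilot itself. Run it as it stands.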